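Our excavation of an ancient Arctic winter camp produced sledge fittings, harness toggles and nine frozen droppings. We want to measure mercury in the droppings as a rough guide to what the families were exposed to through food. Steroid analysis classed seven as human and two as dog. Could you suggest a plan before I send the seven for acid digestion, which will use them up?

Hold back about 0.25 g from inside every dropping and sequence it before anything goes into acid. Sledge dogs lived beside these families, and human-looking sterols and bile acids do not exclude them as producers. Eating human waste or shared food might give dogs that signature, although this is untested and the evidence for mismatches is slim. Your exposure estimate could partly describe the dog team.

Have an ancient DNA laboratory generate 2–4 million shotgun reads per piece. Include extraction blanks, adjacent soil and the two dog droppings for comparison, because no threshold has been established. Keep unique reads of 24 bases or longer and classify them by lowest common ancestor, using a wide database that covers people, dogs and local prey. Divide dog reads by dog plus human reads, recording both counts. Confirm that each host's fragments are short, with C-to-T changes at their ends. If dogs may have been eaten, examine the gut microbiome too.

Average mercury only across droppings that both tests call human. Where dog DNA prevails, report the disagreement and omit the value as possibly canine.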